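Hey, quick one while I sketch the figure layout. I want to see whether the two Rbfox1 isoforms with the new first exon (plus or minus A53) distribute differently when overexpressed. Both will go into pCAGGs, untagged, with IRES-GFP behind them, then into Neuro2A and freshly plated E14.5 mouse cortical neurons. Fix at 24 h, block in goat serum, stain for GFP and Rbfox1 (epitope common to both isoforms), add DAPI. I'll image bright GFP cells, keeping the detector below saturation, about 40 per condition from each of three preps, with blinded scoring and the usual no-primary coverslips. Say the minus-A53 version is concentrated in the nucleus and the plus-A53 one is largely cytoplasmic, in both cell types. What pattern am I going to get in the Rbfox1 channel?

With untagged constructs and a shared epitope, the antibody will see the cells' own Rbfox1 as well as yours. That is most relevant in the cortical neurons, which express it as they differentiate, and the no-primary coverslips won't reveal it, since it is real, specific staining.

To mislead you, though, the native protein would have to be comparable in amount to the introduced one. CAG is a very strong promoter, and because GFP comes from the same transcript, choosing bright cells selects those making the most Rbfox1. Undifferentiated Neuro2A cells and embryonic neurons a day after plating should have modest levels by comparison. Once you set the detector to keep the overexpressing cells below saturation, the native signal will be faint, as you'll be able to see in the GFP-negative neighbours. Both constructs also start from the same background, so it could slightly soften the contrast, but it wouldn't create opposite distributions.

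You'll therefore get two clearly different patterns. With minus-A53, expect a bright nucleus overlapping DAPI, often with darker nucleoli, and little cytoplasmic staining. With plus-A53, expect signal filling the cytoplasm and extending into any early neurites, around a comparatively dim nucleus. In young neurons, which have little cytoplasm, that will often look like a thin bright rim or cap. This fits the splicing, since including the 53-nucleotide exon shifts the reading frame and replaces the C-terminus that carries the nuclear localisation signal. GFP is translated separately, so it will fill both compartments with either construct.

For the figure, I'd use four rows, one for each isoform in each cell type, with columns for GFP, Rbfox1, DAPI and the merge. Beside them, plot the percentage of cells scored as nuclear, mixed or cytoplasmic, showing the three preps as individual points.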